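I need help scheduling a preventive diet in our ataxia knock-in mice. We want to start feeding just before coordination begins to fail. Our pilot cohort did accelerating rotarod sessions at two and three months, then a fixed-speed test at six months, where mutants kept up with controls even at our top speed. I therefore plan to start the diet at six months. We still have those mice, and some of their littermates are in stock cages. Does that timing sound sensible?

What stands out is that your six-month result comes from mice that already knew the rod. Accelerating sessions are practice for fixed speeds, and impaired mice that can learn may catch up completely. Both genotypes had the same sessions, but they need not have benefited equally. Neither your top speed nor the three-month break excludes this. If coordination fails earlier than you think, your preventive diet would begin after onset.

I would settle the date this way.

1. Write down every animal's motor tests, with trial counts and ages, including anything done to the stock mice.
2. Give untested littermates of both genotypes the fixed-speed protocol as their first motor test, as near six months as possible. This is the step that matters most.
3. If too few are available, put the pilot mice on something difficult and unfamiliar, such as a rod that rapidly reverses direction. Repeat fixed speeds that same week, since a deficit on both could simply mean that the disease has progressed.
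4. Plot each trial and sex before pooling, because averaging can bury a brief deficit.
5. Compare the outcomes. Impairment only in naive mice or on the reversing rod suggests compensation. In that case, locate onset by testing younger animals, with a fresh group at each age. If mutants perform normally in these checks too, preserved coordination at six months is supported, and older naive groups can show when decline begins.
6. In the diet experiment, reserve untested animals for the decisive endpoint. Otherwise, practice may erase the deficit that the diet is meant to prevent.

For now, record that no difference was detected in previously trained mice and that a compensated deficit remains possible.

Your mice may really be unaffected. The evidence for masking is narrow, its duration is uncertain, and reversals add difficulty as well as novelty. For a direct answer, randomise littermates to training or none, test them at one age, and estimate the genotype-by-training interaction.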